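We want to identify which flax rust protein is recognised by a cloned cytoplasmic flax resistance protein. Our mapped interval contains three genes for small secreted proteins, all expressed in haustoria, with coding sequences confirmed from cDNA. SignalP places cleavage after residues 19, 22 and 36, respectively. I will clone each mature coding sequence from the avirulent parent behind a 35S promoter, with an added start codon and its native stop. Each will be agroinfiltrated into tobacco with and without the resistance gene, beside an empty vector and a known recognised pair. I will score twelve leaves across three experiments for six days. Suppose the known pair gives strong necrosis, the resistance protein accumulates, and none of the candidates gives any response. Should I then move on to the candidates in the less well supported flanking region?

Your mapping favours these three genes, so a negative test needs to be strong before it sends you elsewhere. Necrosis from the known pair shows that the leaves and infiltration can support a response, and twelve leaves watched for six days make bad luck unlikely. The cDNA sequences exclude wrongly predicted introns, and the avirulent parent supplies the right alleles. Accumulation of the resistance protein is reassuring too, although it does not prove that this particular receptor signals in tobacco.

Removing the signal peptides is sensible, because it keeps the candidates out of the secretory pathway and in the same compartment as the receptor. But would you be making the proteins that the rust delivers? SignalP only predicts the cleavage sites. Positions 19 and 22 are typical, whereas 36 is unusually far in for a fungal signal peptide. If that protein is really cut near residue 20, your construct lacks about sixteen residues of the mature protein, which could include part of the recognised surface or something needed for folding.

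Even a correctly trimmed candidate has to persist once it is made. These proteins normally fold in the fungal endoplasmic reticulum, and in the plant cytosol they may misfold and be degraded, particularly if they need disulfide bonds. With native stops and no tags, your constructs give you no ready way to see that, and neither control reports on it. A truncated or vanished avirulence protein would leave the leaf just as healthy as an irrelevant one. You would then search the flanks having already discarded the right gene.

I would stay with this interval for one more round. Retest the three alongside a longer version of the third, starting just after its hydrophobic core, and include tagged copies to check accumulation, keeping the untagged ones for scoring. The third candidate is my leading suspect, though the unusual prediction is only a clue. The flanking genes become a reasonable investment once these proteins are demonstrably present and still provoke nothing.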